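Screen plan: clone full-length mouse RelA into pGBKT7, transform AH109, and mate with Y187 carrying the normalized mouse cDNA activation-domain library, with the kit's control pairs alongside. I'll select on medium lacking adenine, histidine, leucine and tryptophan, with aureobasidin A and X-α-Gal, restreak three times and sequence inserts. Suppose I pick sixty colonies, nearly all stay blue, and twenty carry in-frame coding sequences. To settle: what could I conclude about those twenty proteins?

You could not conclude that any of the twenty binds RelA. Full-length RelA should switch on the reporters by itself, so these would probably be arbitrary library clones.

RelA carries a strong C-terminal transactivation region that works in yeast. In pGBKT7 it is fused to the Gal4 DNA-binding domain, making a complete transcription factor that can drive HIS3, ADE2 and MEL1 with no partner. Almost any diploid carrying both plasmids could then grow without adenine and histidine and turn blue. Restreaking preserves this because the bait remains in every cell, and twenty in-frame inserts out of sixty could easily come from picking clones at random. The kit's control pairs cannot reveal the problem because they contain no RelA.

The selection also needs correcting. The aureobasidin resistance reporter, AUR1-C, is in Y2HGold and is absent from AH109 and Y187. An effective dose should stop your diploids growing, including the positive control. If you did recover sixty colonies, I would suspect inactive drug, too low a dose or a different strain. Switching to Y2HGold would not rescue this bait, since it would activate that reporter too.

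Before screening, mate the bait strain with Y187 carrying empty pGADT7 and plate on the selective medium without aureobasidin. Expect blue growth. Adding 3-AT is unlikely to tame an activator this strong, so reclone the Rel homology region, roughly residues 1–310, and confirm that it is expressed, leaves the reporters off and binds a known partner such as IκBα. Screen with that in Y2HGold, or in AH109 without the drug, accepting that partners of the deleted region will be missed.

Then retest each rescued prey against the truncated bait, empty pGBKT7 and an unrelated bait. Only those that require RelA are candidates worth confirming by co-immunoprecipitation.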